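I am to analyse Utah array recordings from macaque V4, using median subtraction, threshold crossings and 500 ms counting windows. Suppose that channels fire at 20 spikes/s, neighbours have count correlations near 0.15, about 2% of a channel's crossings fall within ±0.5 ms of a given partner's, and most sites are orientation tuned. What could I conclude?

These are neighbouring detectors, so a common disturbance could trigger them together and manufacture agreement. On arrays, background voltage surviving median subtraction can do this without spoiling waveforms or tuning. The cure would be whitening across channels before thresholding, using a spike-free covariance.

But that mechanism works by adding simultaneous crossings. Chance here is 20 spikes/s times 1 ms, or 2%, which is just what I am supposing. There is no excess to account for a correlation of 0.15, and whitening would probably add little.

I would keep the ordinary pipeline and report correlated multiunit activity, noting as usual that pooling and slow drift can contribute to its size.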